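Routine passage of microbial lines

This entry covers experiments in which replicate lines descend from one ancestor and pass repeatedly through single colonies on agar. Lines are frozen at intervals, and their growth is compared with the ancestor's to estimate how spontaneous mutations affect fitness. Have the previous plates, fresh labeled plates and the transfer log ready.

1. Choose the isolated colony nearest a mark made before inoculation, so appearance cannot influence you.
2. At a fixed age, collect the whole colony, including its rim. Touching one region is itself selection: repeated center picks tend to produce slower-growing, more stress-tolerant lines than edge picks.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until clumps disappear, giving every viable cell an equal chance of continuing the line.
4. Promptly plate a dilution that yields separate colonies, so each starts from one cell. This removes sampling bias, although selection during growth persists.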